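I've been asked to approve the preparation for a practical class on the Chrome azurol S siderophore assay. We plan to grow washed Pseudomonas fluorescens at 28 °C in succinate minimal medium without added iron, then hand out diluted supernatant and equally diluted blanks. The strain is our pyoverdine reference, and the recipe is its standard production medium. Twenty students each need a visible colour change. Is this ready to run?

Everything rests on one growth condition, which makes me pause. Organisms differ in what suits them, so a fixed recipe can make a capable one look feeble. With unknown soil isolates I'd want glucose alongside succinate, since a Rhodococcus can produce abundantly on the first and almost nothing on the second.

For that to hurt us, though, the medium would have to be a poor match for the strain. Succinate works well for many pseudomonads, and it is the established production substrate for this very one. Pyoverdine is a siderophore, so it will pull iron from the dye as required. Nobody will be ranking or rejecting other strains.

I'll approve the plan as written. We'll grow the culture on succinate alone, spin out the cells and dispense the supernatant with its matching blank.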